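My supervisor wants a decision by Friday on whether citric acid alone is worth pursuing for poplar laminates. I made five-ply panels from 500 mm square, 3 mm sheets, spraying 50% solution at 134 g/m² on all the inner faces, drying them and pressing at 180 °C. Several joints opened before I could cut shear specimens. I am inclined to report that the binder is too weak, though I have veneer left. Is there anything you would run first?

That report would blame the binder for a failure that may come from how it was applied. Each of your joints had two coated faces, an arrangement prone to severe delamination. Adding more acid is unlikely to help.

Remake the panels so that coated wood always meets uncoated wood. Lay out four sheets, spray 33.5 g of your solution on the top of each, and pencil a mark there. Shield their backs and the fifth sheet from mist. Allow six hours of drying at 60 °C, then assemble with marks upward, grain aligned and the clean sheet on top. With the platens at 180 °C, hold 1.5 MPa for five minutes and 3.0 MPa for ten, followed by 1.5 and 0.5 MPa for two and a half minutes apiece.

Base Friday's decision on intact sawn edges and dry shear of at least 1 N/mm². Support for this advice is qualitative, and your original lay-up also doubled the dose. Replicates with half the dose on each face would show whether placement itself matters.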